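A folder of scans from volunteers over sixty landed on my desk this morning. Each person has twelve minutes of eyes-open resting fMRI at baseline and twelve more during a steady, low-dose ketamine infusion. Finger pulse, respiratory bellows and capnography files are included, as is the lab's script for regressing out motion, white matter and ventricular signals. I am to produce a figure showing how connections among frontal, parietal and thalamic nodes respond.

I should remove noise components found by spatial independent component analysis (ICA), and draw the figure both with and without that step. Our script could show mostly strengthened connections where ICA would show mostly weakened ones. Substituting the physiological files will not protect me, because ketamine's structured artefacts can outlast that regression too.

I will classify each run's components with FIX and inspect the labels in both states. My main model will hold the noise time courses, 24 motion terms and the physiological regressors, which cover global noise that ICA misses. Data and regressors get the same 0.01 Hz high-pass. The comparison panels will use tissue, physiology or ICA separately, each with motion.

Could the sheer number of regressors flip the sign? I will shuffle the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its original, and append them to our script's model. If that mimics ICA, I should suspect indiscriminate signal loss.

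Each panel will show atanh(r_ketamine) − atanh(r_baseline), tested with false discovery rate correction. Lacking ground truth, I will call only the shared changes robust.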